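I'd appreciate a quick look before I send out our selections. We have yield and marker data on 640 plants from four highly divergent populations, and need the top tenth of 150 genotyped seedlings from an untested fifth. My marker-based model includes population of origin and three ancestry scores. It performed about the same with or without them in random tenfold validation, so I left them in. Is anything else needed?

Yes, redo the validation, because that tie describes populations the model has already seen. In an unseen one, a fixed origin term typically shaves several hundredths off the within-population correlation, sometimes more, probably by throwing away informative contrasts. Fixed ancestry slopes can extrapolate and occasionally lose a few tenths.

Make intercept-only GBLUP your starting point. Use yields corrected for trial design with population differences intact, and fit y = μ + u + e, with Var(u) = Gσ² and genomic relationships G spanning all 790 plants. Choose the fifteen seedlings with the largest predicted u.

Not every lab finds these penalties, so measure them yourself. Make four folds, each an entire population, and compare the specifications by their accuracy inside the held-out fold. An added term earns its place only through consistent improvement, considering the worst fold alongside the mean.

Before sending the names, take the leading principal components out of G and see how well the seedlings still connect to the trial plants. If links are sparse, label the selections tentative.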